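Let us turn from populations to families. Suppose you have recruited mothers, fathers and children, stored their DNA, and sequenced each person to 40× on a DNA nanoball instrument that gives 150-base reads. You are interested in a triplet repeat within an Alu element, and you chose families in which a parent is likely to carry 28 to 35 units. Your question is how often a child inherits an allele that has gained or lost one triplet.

Any sizing error in either generation can look like a mutation, so count your evidence. Spanning reads per allele are about half the depth, times the fraction of a read left after subtracting the repeat, adjoining homopolymers and both anchors. Take 33 triplets, a 16-base homopolymer and two 10-base anchors. That leaves a tenth of the read, giving two reads before the Alu complicates mapping, whoever built the sequencer. Standard callers can disagree with long-read amplicons in most such carriers, and a missed allele can look comfortably homozygous.

Use your genomes to follow SNP haplotypes, and sequence long-read amplicons from every parent and child. Amplify from unique flanks, run a gel, and collect roughly 3,000 nanopore reads across each person's repeat. Call them with TRGT using identical boundaries, and check the reads against the bands and haplotypes for stutter or dropout.

Keep one basecalling model for both generations. Switching can move counts by a couple of units at some repeats, and the effect at yours is untested. Confirm a subset by capillary sizing before claiming single-triplet changes.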